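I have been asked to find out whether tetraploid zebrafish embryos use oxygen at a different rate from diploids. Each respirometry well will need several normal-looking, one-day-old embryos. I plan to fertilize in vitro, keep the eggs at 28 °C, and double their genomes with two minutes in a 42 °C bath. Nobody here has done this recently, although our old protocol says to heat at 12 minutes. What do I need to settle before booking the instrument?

The natural first try is to pick whichever start time stalls the most cleavages. But a stall doesn't promise a healthy embryo. The mostly one-cell stalls from a 12-minute shock survive poorly, while an 18-minute shock gives normal embryos from both one-cell and two-cell stalls. Among tetraploids that stall and resume regular cleavage, the share looking normal at one day peaks briefly at 18 minutes.

My wells need absolute numbers, though, and I can't assume that a better share means more embryos per egg. I will divide several clutches equally among starts at 12, 16, 18, 20, 22 and 24 minutes. I will keep both stall types, discarding embryos with no stall, irregular cleavage or acellular patches, and verify ploidy by chromosome spreads. Averaged over shock times, about seven in ten of those I keep will be abnormal or dead the next day, so I need plenty of eggs.

My score will be normal one-day tetraploids divided by eggs heated. I will switch to 18 minutes, or thereabouts, if it scores highest, and otherwise keep the old protocol.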